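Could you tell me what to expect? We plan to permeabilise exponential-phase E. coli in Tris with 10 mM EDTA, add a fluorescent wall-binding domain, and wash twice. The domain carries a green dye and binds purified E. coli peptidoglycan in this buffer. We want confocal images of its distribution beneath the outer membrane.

Expect fluorescence at the cell outline wherever the probe gets in.

Your preparation does disturb the structure being examined, and such steps can carry off loosely attached parts. EDTA used to remove part of ATP synthase from cyanobacterial membranes, for example, takes their light-harvesting antennae too. In surveys of bacterial surfaces, it can make a recognised species go dark, probably by disrupting the layer holding the ligand.

For that to mislead you, though, your target would have to be removable, or your binding sensitive to EDTA. Peptidoglycan is a covalent mesh that chelation cannot extract, and your domain binds it in this very buffer. Opening the outer membrane is what your question requires, so permeabilise, wash twice and image as planned.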